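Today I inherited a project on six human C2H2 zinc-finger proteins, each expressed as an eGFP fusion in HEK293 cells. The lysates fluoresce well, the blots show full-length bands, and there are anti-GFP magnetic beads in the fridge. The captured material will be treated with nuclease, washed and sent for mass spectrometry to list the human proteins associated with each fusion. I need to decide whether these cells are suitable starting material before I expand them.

If I were selecting DNA to discover motifs, I would start with wheat germ extract, because human lysate often yields no zinc-finger motif even when expression looks excellent. But these beads are going to mass spectrometry to identify human binding partners. Nothing depends on enriching a DNA sequence, and the partners I want are supplied by the human cells. HEK293 is therefore the right source, and the blots tell me that the baits are present. I will expand the cells and run replicate pull-downs alongside an eGFP-only control.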